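Handicap a growing population, and whichever members dodge the handicap gain ground. I've been reading about yeast whose synthetic chromosome is shuffled by an inducible enzyme. Most colonies recovered under stress can be unshuffled, probably in part because shuffling kills or slows cells. So the cells I eventually measure needn't be the type I made.

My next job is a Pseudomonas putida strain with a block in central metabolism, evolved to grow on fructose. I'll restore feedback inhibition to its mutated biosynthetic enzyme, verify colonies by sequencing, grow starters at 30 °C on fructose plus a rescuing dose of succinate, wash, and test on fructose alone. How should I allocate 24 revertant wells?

My starters also multiply under a handicap, with a reward for escaping it. Restored inhibition corresponds to shuffling, and any mutant that breaks it again may use the fructose and pull ahead. Twenty-four wells from one starter could all inherit such cells and agree, wrongly, that the evolved allele is unnecessary. Unlike the unshuffled yeast, these cells would carry my edit, so confirming it won't protect me.

For Pseudomonas this is only a suspicion. But in evolved enolase-deficient E. coli, starters containing the test substrate, glycerol, probably accumulate suppressors, and substituting xylose prevents escape for over five days. I'll first compare fructose-free starters with my planned one, choosing the medium that supports both strains, preserves the parent's phenotype and gives least escape. Then I'll use eight separate colonies, each supplying two test wells and one supplemented viability well.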